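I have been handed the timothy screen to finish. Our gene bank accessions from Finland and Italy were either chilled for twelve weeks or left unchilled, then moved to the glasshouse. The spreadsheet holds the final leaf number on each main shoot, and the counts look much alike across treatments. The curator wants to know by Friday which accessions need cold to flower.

I cannot answer from these counts. Timothy often keeps the same leaf number even when cold greatly hastens heading or is essential for it, so Friday's entry is "undetermined."

I need chilled and unchilled plants entering warmth together under 16 h days. For about 100 days I will record heading dates and non-heading plants, scoring tillers as vegetative, elongating or generative. Heading only after chilling means cold-requiring, earlier or fuller heading means facultative, and equal heading means unresponsive. Each label gets its photoperiod, because northern types needing cold at 16 h can flower unchilled at 20 h.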